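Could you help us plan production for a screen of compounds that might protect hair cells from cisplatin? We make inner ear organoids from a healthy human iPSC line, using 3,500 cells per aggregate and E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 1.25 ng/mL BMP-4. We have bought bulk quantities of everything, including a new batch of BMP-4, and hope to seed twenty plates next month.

Spend one small run finding the right dose of the bulk BMP-4 first. Your present concentration would probably survive a change of healthy donor, but a change of batch can reportedly move it as far as 20 ng/mL, leaving all twenty plates sixteenfold underdosed.

Freeze the concentrated stock at −80°C in single-use portions, and plan to replace it after six months. On day 0, treat separate groups with 20, 10, 5, 2.5, 1.25, 0.625 and 0 ng/mL. Three days later, take brightfield pictures of about ten aggregates from each group. Average three outer epithelial thickness readings per aggregate, then calculate group means. Your production dose is the one closest to 36 µm. With a typical SD of about 6 µm, treat 30 to 42 µm as a rough guide.

Because outcomes elsewhere have been uneven, confirm otic vesicles around day 21 with CDH1, TFAP2A, SOX10, SOX2 and SIX1 before scaling up. Even then, expect only around a tenth of cells or fewer to be otic, so make your screening readout specific to hair cells.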